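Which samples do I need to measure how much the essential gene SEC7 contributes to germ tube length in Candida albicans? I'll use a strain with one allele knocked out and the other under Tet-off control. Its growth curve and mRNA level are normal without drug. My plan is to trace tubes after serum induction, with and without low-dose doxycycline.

Trace the wild-type parent and an add-back too, under both conditions. For the add-back, integrate SEC7 with 1 kb of each native flank into your strain.

Your pair would miss any defect present before repression. The equivalent ARF2 strain filaments poorly untreated despite normal growth and mRNA, though SEC7 may differ.

Compare untreated lengths first. If yours match wild type, keep that control. If they differ without rescue, check the strain and constructs. If the add-back rescues, count that deficit toward SEC7's role and report both conditions against wild type.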